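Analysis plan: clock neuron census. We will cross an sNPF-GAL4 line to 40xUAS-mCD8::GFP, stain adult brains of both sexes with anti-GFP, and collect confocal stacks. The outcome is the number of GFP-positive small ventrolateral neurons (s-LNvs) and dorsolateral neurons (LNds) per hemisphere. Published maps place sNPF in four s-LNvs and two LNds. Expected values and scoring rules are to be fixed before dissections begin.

We will plan for about zero labeled cells per hemisphere in females, and under 0.5 of each class in males. The mapped four and two are an optimistic scenario, because sNPF-GAL4 can remain undetectable in peptide-containing clock neurons even with this strong, antibody-stained reporter.

These expectations rest on limited evidence for one line, so a pilot in each sex will set the final sample size. We will identify cells by Timeless and PDF staining around ZT20, then score GFP within them. Brains with labeled mushroom bodies and unlabeled clock neurons will count as valid zeros.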